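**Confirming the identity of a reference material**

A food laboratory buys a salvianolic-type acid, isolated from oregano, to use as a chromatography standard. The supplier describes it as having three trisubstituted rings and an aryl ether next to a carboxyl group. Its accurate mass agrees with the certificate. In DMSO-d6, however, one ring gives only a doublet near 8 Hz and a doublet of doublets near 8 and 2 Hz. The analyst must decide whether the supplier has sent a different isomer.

The 2 Hz splitting has no visible partner. It implies a meta proton, and hence a third hydrogen on that ring. In this class of compound, individual aromatic and oxymethine resonances may broaden beyond detection although the others remain narrow. A count in DMSO-d6 therefore sets only a lower limit. Room-temperature carbon and HSQC spectra cannot settle the matter, because they may lose the same sites.

Before rejecting the material, add a few microlitres of D2O to the tube and repeat the proton spectrum. Search for signals that have emerged as the OH and COOH peaks disappear, and count even broad singlets. Should carbons or correlations remain absent, acquire HSQC and HMBC at about 328 K and read the carbon shifts from the cross-peaks. Persistent broadening calls for methanol-d4 or acetone-d6.

Judge identity only when every coupling has a partner and the carbon-bound and exchangeable hydrogens add up to the formula. Experience with this remedy is limited, so treat the amount and temperature as starting points and compare the spectra after each change.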